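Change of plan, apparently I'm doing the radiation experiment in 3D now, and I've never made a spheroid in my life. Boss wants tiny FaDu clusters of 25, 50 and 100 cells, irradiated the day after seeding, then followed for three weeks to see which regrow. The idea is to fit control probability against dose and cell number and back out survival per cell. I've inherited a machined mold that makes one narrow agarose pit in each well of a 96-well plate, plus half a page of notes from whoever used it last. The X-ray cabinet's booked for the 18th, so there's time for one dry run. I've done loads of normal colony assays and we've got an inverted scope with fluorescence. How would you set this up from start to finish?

Treat it as a limiting dilution assay, and count each cluster's actual cells before irradiation. Demolding can roughen agarose enough to strand cells on the walls for days while the rest form a normal-looking cluster, and missing cells would look like radiation kill. Your mold may be fine, so use the dry run to check collection and unirradiated growth, alongside a round-bottom ultra-low-attachment plate as your fallback.

- Cast sterile 1.5 to 2% agarose, following the inherited notes for volume. Let it set fully, withdraw the mold slowly, check for torn floors and equilibrate overnight in medium. Fill edge wells with PBS.
- Strain log-phase FaDu to single cells and seed 25, 50 or 100 per well, remixing often. Count about ten test dispenses on flat plastic to confirm delivery. Spin at 100 to 200 g for three minutes, with about 100 to 150 µL of medium.
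- In the dry run, stain with Hoechst and calcein, and count from rim to floor after seeding and at 24 hours. If many cells miss the cluster, switch plates, since polishing or coating the mold may not help.
- For the real run, image every well from rim to floor before irradiation and exclude empty wells or multiple clusters then. Count nuclei in spare wells only, from each casting batch, since Hoechst can alter radiation response.
- Use one plate per dose, with 20 wells per size. I'd start with 0, 2, 4, 6, 8, 10, 12 and 14 Gy. Confirm dosimetry for your shelf and filter, and run a normal colony assay alongside.
- Change half the medium gently two or three times weekly and image weekly. Define regrowth beforehand, for example over 300 µm and still enlarging at day 21. Keep borderline wells another week, since doomed cells can swell and divide a few times. Record aspirated clusters as lost.

Fit TCP = exp(−N × p × S), where N is the measured cell number in the cluster at irradiation, p is the clonogenic fraction and S = exp(−αD − βD²). A binomial model of regrowth with a complementary log-log link and ln N as offset does this. Your unirradiated clusters will probably all grow, so add wells of 1, 3 and 10 cells to estimate p. Also let the ln N coefficient vary, because a value far from one suggests cells aren't surviving independently. Plan on three independent runs, tightening doses around 50% control after the first. Report seeded and measured numbers separately, with the standard deviation, number of wells and time of counting.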